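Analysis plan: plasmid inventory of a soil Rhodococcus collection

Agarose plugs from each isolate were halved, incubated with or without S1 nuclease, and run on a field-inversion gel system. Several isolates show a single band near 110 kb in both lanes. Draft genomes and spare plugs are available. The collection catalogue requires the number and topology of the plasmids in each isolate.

These isolates will provisionally be scored as carrying at least one plasmid. Under field inversion too, a similarly sized circle can stay in the untreated well, then join the visible band once S1 opens it.

We will blot both lanes, wells included, with a probe unique to each candidate replicon in the drafts. Signal moving from well to band after S1 identifies a retained circle.

Because some circles migrate untreated, we will also cut each plasmid once, far from any putative ends. One full-length fragment will be scored as circular, and two shorter fragments as linear.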